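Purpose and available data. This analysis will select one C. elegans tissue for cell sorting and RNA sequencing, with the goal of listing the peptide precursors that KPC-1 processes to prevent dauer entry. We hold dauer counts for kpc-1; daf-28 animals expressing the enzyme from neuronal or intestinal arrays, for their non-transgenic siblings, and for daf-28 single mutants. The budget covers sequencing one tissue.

The natural choice is the tissue that rescues best, but it may not make the substrates, since convertases sometimes rescue remotely, possibly through secretion. Support for this is limited and varies across labs, so we will check our strains.

We will add muscle lines to test remote action and compare expression-matched lines by (mutant − transgenic)/(mutant − daf-28 baseline), using dauer frequencies. Tissue-specific deletion and single-copy rescue will establish where KPC-1 is needed. We will choose the tissue to sequence from separate reporters for candidate precursors whose deletion abolishes rescue.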